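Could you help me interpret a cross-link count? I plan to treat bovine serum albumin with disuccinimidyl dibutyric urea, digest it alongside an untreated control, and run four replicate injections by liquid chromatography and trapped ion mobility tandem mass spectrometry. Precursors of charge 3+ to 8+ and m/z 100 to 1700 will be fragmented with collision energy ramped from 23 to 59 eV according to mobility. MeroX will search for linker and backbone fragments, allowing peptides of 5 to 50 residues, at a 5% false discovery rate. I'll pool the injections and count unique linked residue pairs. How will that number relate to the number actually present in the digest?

A linked peptide pair has to pass several tests before it becomes a count. Its urea bridge should survive digestion and the wait in a cooled autosampler, but trypsin cannot cut at its modified lysines, so it may emerge large and sticky. Alternatively, one arm may be shorter than five residues, making it invisible to the search. A small pair may leave the spray with only two charges and be passed over, while a rare one may elute without being selected. Four injections give that rare molecule further chances, but do little about the fixed exclusions.

Once selected, the ion leaves the mobility trap and receives a collision energy set by its mobility, which only loosely predicts how it breaks. It must cleave at the urea to give the diagnostic doublets and also along both backbones to reveal sequences and sites. With too little energy, it stays intact or yields only the doublets. With too much, the diagnostic fragments break down further. The ramp adjusts for size and charge, but each ion still meets essentially one energy, and meets it again in every injection. This loss would be negligible only if nearly all pairs had broad, overlapping energy windows, which is unlikely across varied sequences and charges from 3+ to 8+. Alternative charge states will rescue only some.

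False matches push the count upwards. They accumulate on pooling while true matches repeat, so 5% at the spectrum level can become appreciably more among unique pairs. Even so, they are unlikely to offset the combined losses.

The count will most likely be a substantial underestimate, biased towards abundant pairs that fragment well under this ramp. A plateau across injections would show only that this method's reach had been exhausted. Report it as pairs identified under these conditions, with error controlled on the pooled residue pairs. Reinjecting with lower, higher or stepped energies, and comparing the gain with that from another identical injection, would size the fragmentation loss, although the true total would remain unknown.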